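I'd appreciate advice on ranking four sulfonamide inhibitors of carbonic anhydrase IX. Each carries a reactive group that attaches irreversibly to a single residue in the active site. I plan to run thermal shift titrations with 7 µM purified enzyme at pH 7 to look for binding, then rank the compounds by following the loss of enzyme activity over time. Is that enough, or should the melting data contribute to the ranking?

Your plan is sound. Melting data need special treatment when a reversible picomolar binder stops raising Tm at 1:1, as some sulfonamides do with this enzyme. In that case, you would anchor the fit at 1:1 and verify it under weaker binding at another pH.

Your compounds attach irreversibly, however. Once every enzyme molecule is modified, extra inhibitor has no site left to occupy. A plateau at one equivalent is therefore expected, and there is no equilibrium Kd to extract from it. Use the shifts simply as evidence of binding.

For the ranking, incubate enzyme with several concentrations of inhibitor in excess, keeping solvent constant. Measure remaining activity at several times against an inhibitor-free control, and fit each decay to obtain kobs. Then fit kobs = kinact[I]/(KI + [I]), where kinact is the maximum inactivation rate constant and KI is the concentration giving half that rate. If the plot stays linear, its slope gives kinact/KI directly. Rank the four compounds by kinact/KI, highest first.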